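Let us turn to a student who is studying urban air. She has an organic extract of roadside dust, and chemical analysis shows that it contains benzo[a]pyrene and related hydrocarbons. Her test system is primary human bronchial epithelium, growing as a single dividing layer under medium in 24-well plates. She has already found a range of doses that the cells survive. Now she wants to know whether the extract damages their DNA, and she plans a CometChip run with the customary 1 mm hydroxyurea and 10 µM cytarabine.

Should she change that recipe? Remember when a change is needed. Once bronchial cells have differentiated at an air-liquid interface, the customary inhibitors raise damage even in vehicle controls, for reasons that remain unclear. With that tissue, you titrate downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine. But her cells are dividing under medium on the bottom of a plate. Such monolayers tolerate the full 1 mM and 10 µM, and she should proceed as planned.

Follow her through the experiment. First, she prepares several tolerated doses of extract, all with the same solvent concentration. She adds a vehicle control, an extraction blank and pure benzo[a]pyrene as a positive control.

Second, she sets up replicate wells of everything in two arms, one with inhibitors throughout the 24-hour exposure and one without. Why both? A bulky adduct is not itself a strand break. Repair cuts it out, and the inhibitors delay filling of the gap long enough for her to see it.

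Third, she checks cytotoxicity in both arms, since survival with extract alone does not guarantee survival with the combination.

Fourth, she trypsinizes the cells, stops the digestion and loads the microwells without leaving samples on the bench. She overlays the chip, lyses the cells, unwinds the DNA in alkali, runs the electrophoresis and stains.

Finally, she calculates median percent tail DNA for each culture and compares every dose with the vehicle from the same arm.

What can she conclude? A dose-related rise in healthy cells indicates DNA damage. If that rise depends on the inhibitors, it points to excision repair, though it cannot tell her which adduct or which component of the dust is responsible. If even pure benzo[a]pyrene is negative, she should check CYP1A1 induction before drawing any conclusion about the extract.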